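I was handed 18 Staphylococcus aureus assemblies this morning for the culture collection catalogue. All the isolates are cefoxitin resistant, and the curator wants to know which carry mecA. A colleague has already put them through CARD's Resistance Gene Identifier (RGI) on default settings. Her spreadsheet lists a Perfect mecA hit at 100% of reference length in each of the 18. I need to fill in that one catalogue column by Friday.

The natural first move is to copy the calls straight from the default output, so I should consider whether that could mislead me. It goes wrong when a missing row is taken to mean a missing gene. RGI shows only Perfect and Strict hits by default, and a variant with a few substitutions can slip under its bitscore cutoff into the unreported Loose category. If any isolate lacked a hit, I would bring back the Loose hits, examine their identity and coverage, and consult ResFinder.

Here, though, every isolate has a Perfect hit. Each predicted protein matches the reference from end to end, and there are no negative calls to question. Revealing weaker matches could not add a carrier when all 18 are already counted. The cefoxitin results agree with the genotypes as well.

I will therefore use my colleague's run as it stands. I will match the sample names to the catalogue, enter mecA as present for each isolate, note the RGI and CARD versions, and send the column to the curator.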